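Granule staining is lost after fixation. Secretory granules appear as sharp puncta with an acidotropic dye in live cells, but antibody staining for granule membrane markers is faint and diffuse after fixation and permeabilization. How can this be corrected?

Most likely, the detergent is extracting the granule membranes, especially if you use Triton. Losing the dye itself is normal, because fixation collapses the pH gradient.

1. Fix in fresh 4% paraformaldehyde for 15 minutes at room temperature, then quench with 50 mM ammonium chloride.
2. Permeabilize with 0.05 to 0.1% saponin in PBS with 1% BSA. Keep saponin in every antibody incubation and wash, since its effect reverses.
3. If staining stays faint, the epitope may be masked, so try methanol fixation for 5 minutes at −20 °C.

Compare both methods with your current one on parallel coverslips, including a proven LAMP1 or CD63 antibody. If only that control gives puncta, titrate your primary overnight at 4 °C or change clones. Failing that, image a fluorescently tagged marker live.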